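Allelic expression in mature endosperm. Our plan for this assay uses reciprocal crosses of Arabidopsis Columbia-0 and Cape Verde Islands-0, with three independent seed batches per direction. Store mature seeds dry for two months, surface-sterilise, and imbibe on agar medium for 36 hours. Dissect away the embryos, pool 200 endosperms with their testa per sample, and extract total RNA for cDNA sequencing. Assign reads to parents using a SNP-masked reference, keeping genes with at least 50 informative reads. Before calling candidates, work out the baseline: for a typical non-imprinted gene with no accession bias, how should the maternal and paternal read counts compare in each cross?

Let's start with dosage. Endosperm comes from a diploid central cell and a haploid sperm, so we have two maternal copies for each paternal one.

Now imagine we ended up with false maternal candidates, although all batches and both crosses agreed. We would trace that to the testa, because maternal tissue follows the mother in either direction and reciprocal crosses cannot expose it. To shift the maternal share from 67% to 75%, it would have to supply a quarter of a gene's reads. That is a serious danger in developing seeds, but the mature Arabidopsis testa is dead and its RNA largely degraded, while the endosperm layer is alive and transcribing after 36 hours of imbibition. Its contribution should be negligible for a typical gene.

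Embryo fragments would pull us towards 1:1, but even a tenth of the reads would only lower the maternal share to 65%, and mature embryos separate cleanly.

So we expect about two maternal reads per paternal read in both crosses: Col:Cvi near 2:1 with Columbia as mother, and near 1:2 with Cvi as mother. At 50 informative reads, that is about 33 maternal to 17 paternal, and we should test candidates against that baseline.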